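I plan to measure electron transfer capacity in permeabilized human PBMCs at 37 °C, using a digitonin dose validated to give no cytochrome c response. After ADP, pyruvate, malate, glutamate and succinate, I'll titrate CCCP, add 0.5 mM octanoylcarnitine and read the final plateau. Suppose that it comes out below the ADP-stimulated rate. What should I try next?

Outer membrane damage is the usual suspect, but your cytochrome c validation argues against it. I'd look instead at your taking the last reading as the highest. In any cumulative sequence, that holds only if no ingredient slows the process, because each stays in the vessel for every later reading.

Your last ingredient can do just that. For unknown reasons, 0.5 mM octanoylcarnitine can lower uncoupled flux in PBMCs on these substrates, so healthy cells could appear short of capacity.

Next, run a chamber without it and read capacity at the CCCP optimum. In a pilot, inject it at that plateau and compare the immediate step with a vehicle injection, to separate inhibition from drift. If capacity stays clearly below the ADP-stimulated rate without it, examine drift and your CCCP dosing. Should you also want fatty acid oxidation, use a parallel, coupled chamber: give ADP and 0.1 mM malate, then octanoylcarnitine, then cytochrome c, and subtract the low-malate flux from the final flux.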